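Anyone staging parasites in bird tissue would take a big body with a thick wall for a single giant Leucocytozoon. From my reading, it may instead be a blood vessel full of small stages. The vessel supplies a convincing capsule, and the giants get overreported.

Something similar happens in images of porous gels. The program measures how far each point in a pore lies from solid material, so a loose droplet serves as a wall and shrinks the answer. Adjusting the threshold won't help, since the droplet is really there. Both methods see a boundary correctly and misjudge whose it is.

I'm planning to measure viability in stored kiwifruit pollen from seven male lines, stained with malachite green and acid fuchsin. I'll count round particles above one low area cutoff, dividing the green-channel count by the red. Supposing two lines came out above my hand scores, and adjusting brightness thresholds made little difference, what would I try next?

I'd ask what else could be supplying a grain's outline, as the vessel supplies a capsule's and the droplet a wall's. Some grapevine genotypes have small fuchsin-positive blobs on viable grains, probably expelled cytoplasm. They appear only in green, so unlike the droplets they push the result upward. That is just a suspicion for kiwifruit, but it could make me keep poor pollen.

I'd look for blobs in the raw images, then measure them and both classes of grain in all seven lines. If they're smaller than viable grains, I'll lift only the green minimum, to just below the smallest real viable grain. Red stays low enough to keep aborted grains. On recounting, only blobs should vanish, and those two lines should fall toward my hand scores.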